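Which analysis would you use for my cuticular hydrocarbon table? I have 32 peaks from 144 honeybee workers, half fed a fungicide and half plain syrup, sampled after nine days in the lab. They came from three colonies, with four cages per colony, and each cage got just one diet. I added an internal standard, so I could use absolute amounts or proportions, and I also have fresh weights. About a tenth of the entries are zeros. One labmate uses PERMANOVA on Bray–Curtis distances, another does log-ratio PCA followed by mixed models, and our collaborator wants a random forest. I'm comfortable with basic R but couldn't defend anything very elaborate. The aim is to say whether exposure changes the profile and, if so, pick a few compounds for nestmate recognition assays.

I'd use log-ratio PCA followed by mixed models, because it handles your design and leads naturally to candidate compounds. Diet was assigned to cages, so your replication is 12 cages, and any analysis treating the 144 bees as independent will overstate the evidence.

First drop peaks missing from more than about half the bees in both diets, which retains any that appear under only one. Check a few zeros against the chromatograms, and if they are true nondetections, replace them with about two thirds of the detection limit. Take centred log-ratios by logging each value and subtracting that bee's mean log, then run prcomp.

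Look for two clusters before testing diet. By nine days, caged workers can split into nurse-like and forager-like profiles, and an uneven mix among cages can hide or mimic a diet effect. Cluster the proportions with hclust (Euclidean distances, ward.D2). Forager-like bees should average lighter, but the labels are provisional without reference nurses and foragers from your hives.

Decide beforehand to test the first two or three components. With lmerTest, fit lmer(PC1 ~ diet + colony + (1|cage)), giving each cage a unique name, and apply a Holm correction across components. Colony is fixed because three levels are too few to estimate a variance well. Assuming two cages per diet in each colony, expect about eight degrees of freedom for diet. If you get far more, analyse cage means instead.

If you found both states, tabulate them by cage and test whether diet predicts state, using a binomial glmer with the same terms. Report the profile models with and without state as a covariate, since adjusting removes part of the real effect if the fungicide alters maturation.

Fit the same models to each compound, with Benjamini-Hochberg correction. Repeat on log absolute amounts, including the total, to see whether a compound really increased or others fell. Add fresh weight only as a secondary check, since the fungicide may itself affect it. For the assays, choose three to five compounds with large changes in the same direction in all colonies, ideally also within states, favouring alkenes, which have better support as honeybee recognition cues than straight alkanes. The difference in nanograms per bee gives you a realistic dose. Make sure the shortlist survives a different zero replacement.

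PERMANOVA is better if you want one test of the whole profile, and can catch effects the first components miss. Run it on cage means with permutations within colony, accepting coarse p-values. I'd skip the random forest, which suits prediction and needs more cages to validate convincingly.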